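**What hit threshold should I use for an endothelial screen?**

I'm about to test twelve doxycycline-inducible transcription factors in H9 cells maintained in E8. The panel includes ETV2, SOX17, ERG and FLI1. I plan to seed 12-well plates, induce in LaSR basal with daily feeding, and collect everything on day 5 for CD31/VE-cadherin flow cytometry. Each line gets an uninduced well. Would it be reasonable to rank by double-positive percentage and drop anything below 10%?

**Best answer**

Running everything under one protocol and applying a cutoff seems fair, but it can badly underestimate good factors. In your cells and medium, expect only a few percent VE-cadherin positivity from SOX17 unless you replate on day 2, which brings it to nearly half. Expect ETV2 to convert around a third, whereas plain DMEM/F12 gets it above 90% without replating. Those gains aren't established for your other factors, so test both variables directly.

1. Split one batch of each line among LaSR basal, mTeSR and plain DMEM/F12. Leave insulin out of the DMEM/F12, as it lowers ETV2 conversion. Keep E8 maintenance and any added growth factors the same throughout.
2. Set up four wells per medium: induced and uninduced, each with and without replating. That makes one 12-well plate per factor.
3. Start doxycycline and feed daily. For SOX17, begin at 10% confluence and use 1 µg/mL until day 3, then 5 µg/mL. For ETV2, seed about 100,000–300,000 cells/cm².
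4. On day 2, treat the wells assigned to replating with Accutase for five minutes at 37°C. Reseed at 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632, in the same induction medium.
5. On day 5, count cells and score VE-cadherin, CD34 and CD31 separately. Your double-positive gate could miss SOX17, which needs 25 ng/mL FGF2 from day 2 to give CD31. VEGF and EGF won't substitute. If you include FGF2, give it to all the wells being compared.
6. Adopt whatever helps each factor. If the percentage rises but the number of positive cells doesn't, record a gain in purity.
7. If nothing helps, verify expression, then try other densities, longer induction and FGF2.

Then rank the factors using each one's best condition, and drop those that stay low through these changes even though they are expressed.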